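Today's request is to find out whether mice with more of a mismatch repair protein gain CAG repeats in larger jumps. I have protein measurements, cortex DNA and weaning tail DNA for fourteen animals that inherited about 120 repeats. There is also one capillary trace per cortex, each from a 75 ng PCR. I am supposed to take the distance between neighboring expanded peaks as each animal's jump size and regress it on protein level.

The regression depends on spacings, and the spacings depend on peaks that I have each seen only once. Local peaks in long expanded repeats move and change height between PCRs. One chance bump between two real peaks would halve my apparent jump.

Having 10,000 genomes does not protect me. The sampling coefficient of variation is roughly 1/√(Nef), for N copies, amplifying fraction e and peak share f. A 4% peak would vary by 5% if everything amplified, but by 50% if one template in a hundred did. That explanation is unproven and the direct evidence is slight, so I need to measure the scatter here.

1. I will run about eight separate PCRs on a few cortex samples, and reinject one product several times to isolate instrument noise.
2. Every mouse then gets at least three to five PCRs, each with its own capillary run. I will raise that to (s/d)² as needed. A pilot standard deviation s of 1.5 repeats and a target standard error d of 0.5 would require nine.
3. Tail DNA will give the inherited length and baseline width, probably a standard deviation near two repeats. Individual stutter teeth do not count as populations.
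4. I will scale traces to unit area and add Gaussians to each envelope until they explain about 98%.
5. I will match components within a tolerance well below their spacing, recording detection counts and the means and standard deviations of position, height and area.
6. I will flag peaks that come and go or disappear on averaging.
7. I will repeat some samples with triple the DNA, where real peaks should stay put, and check areas with known two-length mixtures, since longer alleles are underrepresented.

Only reproducible peaks will supply spacings, with their uncertainties. A regular spacing pooled across mice cannot vouch for any one animal's peaks. If few hold up, I will report that individual jump sizes are unresolved and compare protein level with expanded fraction instead.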